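Two strong guide RNAs, directing Cas9 to nick either side of a yeast gene array, can add fewer repeats than a strong guide with a middling partner. Breaks arriving together may obstruct useful repair, although that is unproven. The broad point is that the most forceful ingredients need not build the most product.

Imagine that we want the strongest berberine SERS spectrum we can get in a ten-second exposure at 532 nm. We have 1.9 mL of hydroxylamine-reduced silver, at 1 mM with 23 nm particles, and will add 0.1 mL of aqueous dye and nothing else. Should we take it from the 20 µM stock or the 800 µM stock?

Ask whether the stronger option merely supplies more material or also drives an assembly step harder. If it does the latter, it can change what gets built, and useful output may fall. Our dye dose corresponds to nicking strength, and the silver clusters that amplify the spectrum correspond to the added repeats. The concentrated stock gives 40 µM, forty times as many molecules, yet a weaker spectrum, possibly because surplus positive charge keeps particles apart. We would waste our colloid and underrate it.

In yeast you weaken one of two nicks, whereas here there is just one dose to lower. Take the 20 µM stock, giving 1 µM, and measure straight away. That is where this system peaks, with severalfold less signal from 10 to 100 µM. Don't keep diluting, because at 0.1 µM the signal is gone. Neither a coverage calculation nor a change of colour will pick out the right dose. Look instead at the extinction band near 700 nm, which is strongest at the optimum.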